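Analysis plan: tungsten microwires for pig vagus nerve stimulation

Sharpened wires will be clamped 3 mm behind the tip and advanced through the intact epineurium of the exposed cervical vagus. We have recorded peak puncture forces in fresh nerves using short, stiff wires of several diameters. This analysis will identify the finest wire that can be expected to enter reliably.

We will size wires as fixed-free columns, requiring π²EI/(KL)² to exceed puncture force with K = 2 before adding any safety margin. Here E is Young's modulus, L is unsupported length, and I = πd⁴/64 for diameter d. Even sharp tips can skate on a rounded sheath, and the nerve can roll, so wires that pass the usual pinned calculation (K = 0.7) severalfold may still buckle. Our baseline demands about eight times the bending stiffness. Because the supporting evidence is limited to excised ganglia, we will verify the choice by filming repeated insertions into fresh nerves.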